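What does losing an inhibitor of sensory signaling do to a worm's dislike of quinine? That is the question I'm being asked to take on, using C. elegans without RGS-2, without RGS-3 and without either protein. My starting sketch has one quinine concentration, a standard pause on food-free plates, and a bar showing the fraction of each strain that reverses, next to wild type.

Above all, I must sample several waits: 10, 30, 45 and 60 minutes off food, each with 1 and 10 mM quinine and its own wild-type group.

One bar can't describe these C. elegans mutants. The singles start out poor at avoiding 10 mM at 10 minutes, then become normal at that dose and oversensitive to 1 mM by 30. The double trails them, matching their oversensitivity near 45 minutes and recovering strong-dose avoidance near 60. Depending on my pause, I could report insensitivity, hypersensitivity or suppression. I can't yet say what causes the lag, but I can measure it.

I'll need well-fed young adults, at least 40 fresh ones per condition over three days, plus buffer controls. Each worm gets a drop in its path while crawling forward, and counts as responding if it reverses within four seconds of touching it.

That multiplies the work by about eight. I'll ask for the bench time and replace my bars with a time plot for each dose.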